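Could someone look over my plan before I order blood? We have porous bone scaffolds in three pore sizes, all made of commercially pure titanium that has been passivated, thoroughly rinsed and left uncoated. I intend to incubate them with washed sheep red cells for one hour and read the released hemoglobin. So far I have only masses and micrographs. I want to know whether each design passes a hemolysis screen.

A hurried verdict that porous bone scaffolds always need overnight incubation would wrongly reject a sound plan. That concern belongs to materials that dissolve or trade ions with the medium, such as calcium magnesium silicates. They can look harmless at one hour and differ widely at 24 because the liquid keeps changing. Clean, passivated titanium does not appreciably change the buffer, and you have no coating to degrade. Go ahead with your one-hour assay.

1. Wash the cells and suspend them at 1% in sterile phosphate-buffered saline. Use blood from several animals if you can.
2. Set up three tubes per design, holding scaffold mass and liquid volume constant. Make sure that the suspension covers each piece and fills its pores.
3. Prepare a saline negative control and a water-lysed positive control with the same final cell concentration. Include blanks containing each scaffold in buffer without cells.
4. Incubate all the tubes together for one hour at 37 °C. Handle them gently, since a tumbling metal piece can break cells mechanically.
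5. Pellet the cells, transfer the supernatant, and spin it again to remove loose particles.
6. Take the absorbance at 541 nm minus that at 700 nm, and subtract the matching blank to obtain A.
7. Calculate hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative).

By convention, a result below 2% is non-hemolytic and one above 5% is hemolytic. These limits were set for short tests like yours. If the saline supernatant is noticeably red, repeat the run with fresher cells. Otherwise, report the mean and spread for each pore size, together with the loading and incubation time. If all three fall below 2%, all three pass this screen, and you can choose among them on other grounds.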